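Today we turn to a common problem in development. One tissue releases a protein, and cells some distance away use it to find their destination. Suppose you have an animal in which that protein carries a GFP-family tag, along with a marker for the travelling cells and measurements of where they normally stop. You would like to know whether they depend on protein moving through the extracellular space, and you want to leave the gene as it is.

Most people would put an anti-GFP nanobody on a neighbouring tissue and score migration, but that assumes the nanobody catches anything bearing the tag. It may not. Morphotrap on worm muscle captures Wnt yet misses the FGF EGL-17::YPET, and nobody knows why. An empty trap leaves migration normal, tempting you to declare dispersal unnecessary.

So look at the trapping tissue first. Does ligand gather there, near the source, only when the trap is present? If not, borrow the ligand's own receptor, choosing the isoform carefully. For EGL-17 you put EGL-15(5A) in body wall muscle, because 5B serves a different FGF. Confirm capture again, and check that the muscle looks healthy.

Now ask whether the targets receive less. Measure ligand inside their outlines, comparing only properly placed cells of the same stage, since a stranded cell's distance from the source confounds its uptake.

Finally, expect an incomplete phenotype. With this sink, roughly half the sex myoblasts still arrive, because a little ligand can suffice. Their success does not mean that their supply was untouched.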